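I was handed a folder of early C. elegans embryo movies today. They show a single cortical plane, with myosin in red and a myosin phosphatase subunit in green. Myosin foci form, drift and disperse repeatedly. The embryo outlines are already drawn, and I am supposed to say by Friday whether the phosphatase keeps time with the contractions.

Where would extra phosphatase at a focus come from? If neighboring cortex supplies it, averaging inside those outlines will erase the exchange. That happens in fly follicle cells, though I cannot assume it in worms.

I'll place a small square inside each focus using myosin alone, and move it with the focus because these pulses travel. After bleach correction and normalization, I'll cross-correlate the channels both there and over the entire imaged cortex. Local pulses with a level total would suggest redistribution, especially if the surroundings dim. I also need an inert fluorophore to check for contraction artifacts.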